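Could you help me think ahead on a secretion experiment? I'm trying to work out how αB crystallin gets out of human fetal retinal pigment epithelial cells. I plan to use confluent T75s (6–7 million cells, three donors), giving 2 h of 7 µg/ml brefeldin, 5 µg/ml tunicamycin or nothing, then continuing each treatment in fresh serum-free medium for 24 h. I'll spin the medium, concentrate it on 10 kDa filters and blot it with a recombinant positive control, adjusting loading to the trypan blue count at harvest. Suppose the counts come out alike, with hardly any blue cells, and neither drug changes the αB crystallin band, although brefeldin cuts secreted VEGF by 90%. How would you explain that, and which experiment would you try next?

The VEGF drop would show that brefeldin blocked ER-to-Golgi traffic, so drug failure is not a credible explanation. An unchanged αB crystallin band also fits its lack of a signal peptide. Tunicamycin adds less, because a protein without N-glycans need not respond to it.

The alternative I would weigh is leakage from damaged cells, which would also ignore brefeldin. Trypan blue misses cells that have already disintegrated, and lysis of just 1%, roughly 65,000 cells, could give a band from an abundant cytosolic protein. However, similar counts and high viability argue against drug toxicity masking a real block. Background leakage remains possible, and would matter if the released fraction of αB crystallin were no greater than that of ordinary cytosolic proteins.

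My reading would be release independent of the classical ER–Golgi route, most likely in exosomes. Next, I would clear the medium at 2,000 and 10,000 g, pellet vesicles at 100,000 g, and blot pellet and supernatant for αB crystallin and CD63. Treat the vesicles with proteinase K with and without Triton, since enclosed cargo should survive until detergent is added. Alongside this, compare the percentages of cellular αB crystallin and LDH released, to size the leakage contribution.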